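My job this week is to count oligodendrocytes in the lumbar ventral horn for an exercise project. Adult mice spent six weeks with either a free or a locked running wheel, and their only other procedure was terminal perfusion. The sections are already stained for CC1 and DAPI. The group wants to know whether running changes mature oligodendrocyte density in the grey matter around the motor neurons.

With so many neurons nearby, can I trust CC1? I would doubt it near a day-old contusion, where grey matter neurons can turn CC1-positive and independent markers become necessary. That labelling follows injury, though, and these cords were never injured. The standard count is appropriate. I will blind the files, outline ventral horns at matched levels, and count CC1-positive bodies containing a nucleus. Then I will divide by the sampled area and compare the groups, using one mature oligodendrocyte density per animal.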